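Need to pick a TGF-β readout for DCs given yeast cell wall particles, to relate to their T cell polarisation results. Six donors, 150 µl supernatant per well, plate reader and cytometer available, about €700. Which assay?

I'd measure active TGF-β with reporter cells, such as HEK-Blue TGF-β. Dectin-1 makes DCs activate latent TGF-β, so total levels can stay flat while polarisation changes. Try borrowing the line, since buying may exceed €700.

- Run 20 µl duplicates, without acid treatment, against a TGF-β1 standard curve.
- Activation takes many hours, so sample separate wells at 8, 24 and 48 hours and when T cells go in.
- Include medium-only controls, because FCS contains TGF-β. Use serum-free medium for future stimulations if possible.
- Spin out the particles first, and keep each donor's conditions on one plate.

Spend any remainder on a neutralising antibody (1D11, 10 µg/ml) and isotype control for the co-cultures. Without reporter cells, prioritise this over ELISA, which usually misses active TGF-β and measures total after acid treatment. A bead multiplex is useful only if you also need other cytokines from that volume.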